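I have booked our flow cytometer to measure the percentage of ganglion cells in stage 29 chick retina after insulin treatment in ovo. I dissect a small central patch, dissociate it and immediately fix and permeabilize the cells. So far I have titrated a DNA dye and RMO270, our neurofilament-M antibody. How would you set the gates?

Change the panel first. Neurofilament-M and RA4 both appear temporarily in precursors of every retinal neuron type, so either would inflate your percentage.

Gate single cells, then take the Islet1-positive, Prox1-negative population. Stage 29 is day 6, when early cholinergic amacrine cells can enter that gate, so remove choline acetyltransferase-positive events or cross-check with Brn3a. Divide the remainder by all single cells.

These markers rest on mostly qualitative tissue staining. Set thresholds with fluorescence-minus-one controls, and check your estimate against similarly stained central sections from each treatment group.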